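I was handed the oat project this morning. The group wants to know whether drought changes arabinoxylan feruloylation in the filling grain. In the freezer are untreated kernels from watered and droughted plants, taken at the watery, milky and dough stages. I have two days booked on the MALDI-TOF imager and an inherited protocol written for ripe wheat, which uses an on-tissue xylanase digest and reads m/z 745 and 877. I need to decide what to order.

First I should ask what else could land on those masses. For sodium adducts, m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. Four pentoses with a feruloyl give 745.215. Five with an acetyl give 743.221, putting their M+2 isotope near 745.227. Our TOF cannot split that pair, and 875 does the same to 877.

Young wheat carries so much acetate that this isotope, at roughly 10% of its parent, can bury the real peak. I don't know that oat behaves alike, but if it does, I could report a drought effect on acetylation as one on ferulate. Base would strip both groups, so the essential purchase is an acetylxylan esterase, probably a CE6.

I'll first make sure it leaves a feruloylated standard intact. Then I'll desalt it and the GH11 xylanase into water and mist them on together, beginning at 5 U/mL xylanase and 0.3 µL/mm², followed by three hours at 40 °C in a saturated chamber. Watery-stage sections will set the esterase dose, which I'll increase until no 42 Da ladders are left.

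Every stage and watering treatment gets that mixture, since removing acetyls changes my unmodified pool too. Neighboring sections get only xylanase, to show me how acetylated oat really is. Nobody wants β-glucan, so I can skip lichenase.

Tissue age can alter the response severalfold, so each slide needs an equal coat of xyloglucan heptasaccharide standard before the matrix of DHB and equimolar dimethylaniline.

I'll accept a map once 743 and 875 are absent and the targets still show. Any leftover acetylated peak means subtracting its calculated M+2 and distrusting small differences. Finally, I'll compare treatments by feruloylated over nonferuloylated signal, which is only an index because their ionization differs.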